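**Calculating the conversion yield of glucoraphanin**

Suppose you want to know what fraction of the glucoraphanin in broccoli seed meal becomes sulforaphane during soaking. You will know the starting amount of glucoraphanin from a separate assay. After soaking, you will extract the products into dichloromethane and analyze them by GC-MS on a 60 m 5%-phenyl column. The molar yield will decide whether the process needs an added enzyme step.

The yield depends on getting sulforaphane through the column intact. Oven heat converts it to 3-butenyl isothiocyanate (3-BITC), so an ordinary ramp gives a reduced peak with a broad hump just ahead of it. A cool inlet and transfer line do not prevent this. Calibration cannot be assumed to cancel the loss, and an underestimate could make a good process look inefficient.

1. Start the oven at 70 °C, raise it at 10 °C/min to 150 °C, and hold for 60 minutes. This is the essential step. Lengthen the hold if necessary so that sulforaphane elutes completely before the bake-out.
2. Use a 225 °C inlet with a 20:1 split. Expect under 1% inlet breakdown, compared with roughly a fifth without splitting.
3. Keep the transfer line at 250–290 °C.
4. Add 2,6-dimethylphenyl isothiocyanate as an internal standard at the same concentration in extracts and calibrants. Calibrate using peak area ratios.
5. Convert each concentration to total micrograms, allowing for extract volume, dilution and extraction recovery. Divide by 177.3 to obtain micromoles.
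6. Calculate percent yield as 100 × micromoles of sulforaphane ÷ starting micromoles of glucoraphanin.

Why does the column destroy the analyte? The role of temperature is established with standards on one instrument: breakdown is extensive with elution around 230 °C and persists at 170 °C. Whether heat acts alone is unsettled. Active sites or contamination might assist the reaction, and a fresh column might tolerate more heat. The size of the loss on other columns or in seed extracts is also uncertain.

The hold works whether or not column condition plays a part, so the procedure stays the same. Base the decision about added enzyme on yields measured with elution at 150 °C.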